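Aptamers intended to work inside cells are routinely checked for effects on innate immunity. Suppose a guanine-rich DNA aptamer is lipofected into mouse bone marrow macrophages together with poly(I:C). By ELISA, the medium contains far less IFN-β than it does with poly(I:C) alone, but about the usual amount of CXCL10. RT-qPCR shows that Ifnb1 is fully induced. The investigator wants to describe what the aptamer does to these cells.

When a protein disappears while its mRNA remains, measure translation directly. CXCL10 cannot vouch for the cells, because it can escape a global shutdown that silences interferon. This happens in human monocytic cells given G-rich DNA. Whether mouse macrophages do the same needs testing.

Compare untreated cells, stimulus plus aptamer, and stimulus plus an equal mass of a control with thymines replacing the terminal guanines. Measure viability in each. About eight hours after transfection, add 100 µg/ml cycloheximide, separate cytosolic lysate on a 10–50% sucrose gradient, and record absorbance at 254 nm. Loss of polysomes indicates global shutdown.

Next, follow the individual messages. Collect about four fractions and add equal foreign RNA to each before extraction and RT-qPCR. For each transcript, calculate 2^(Ct_spike − Ct_target) per fraction and divide by the sum across fractions. If Ifnb1 moves lighter while Cxcl10 moves heavier, the aptamer is suppressing protein synthesis broadly and CXCL10 is an exception. If translation is normal, investigate secretion, protein stability and assay interference.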